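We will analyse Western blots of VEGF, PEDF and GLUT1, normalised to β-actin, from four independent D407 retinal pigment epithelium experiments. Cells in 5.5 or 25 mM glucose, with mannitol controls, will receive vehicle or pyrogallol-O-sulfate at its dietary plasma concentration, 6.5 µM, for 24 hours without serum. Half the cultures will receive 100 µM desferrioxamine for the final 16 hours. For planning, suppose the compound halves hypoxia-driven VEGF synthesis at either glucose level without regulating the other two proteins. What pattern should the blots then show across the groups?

Let's start with what drives each band. Desferrioxamine chelates the iron that prolyl hydroxylases need, so HIF-1α accumulates and induces both VEGF and GLUT1. Sixteen hours is enough for both proteins to respond. PEDF is not induced in the same way, and tends to hold steady or fall under hypoxic signalling.

Could the compound, on top of serum withdrawal, high glucose and iron chelation, simply injure the cells? To distort the pattern, it would need to cause substantial extra damage relative to vehicle cultures under the same stresses. We are adding a polar sulfate conjugate at a dietary concentration of 6.5 µM for one day, under conditions that pigment epithelial lines generally tolerate, so that is unlikely. Modest cell loss would be absorbed by normalisation, and a general failure of synthesis should also blunt GLUT1 induction, which gives us an internal check.

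We might also wonder whether secretion hides the VEGF effect. A lysate mostly captures VEGF passing through the secretory pathway, but that pool turns over quickly relative to our treatment and scales with synthesis if export is unchanged. We should therefore still see the reduction, although the band does not measure total output.

So with vehicle, we expect desferrioxamine to raise VEGF and GLUT1 at both glucose levels, with PEDF unchanged or lower. Adding the compound should remove about half of the induced VEGF: for illustration, a rise from 1 to 3 would become a rise to about 2. GLUT1 should stay elevated, and both GLUT1 and PEDF should match their corresponding vehicle lanes. Without desferrioxamine, the compound should do little. High glucose may shift the baselines modestly, perhaps raising VEGF and lowering PEDF, while mannitol should resemble 5.5 mM glucose unless those shifts are osmotic.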